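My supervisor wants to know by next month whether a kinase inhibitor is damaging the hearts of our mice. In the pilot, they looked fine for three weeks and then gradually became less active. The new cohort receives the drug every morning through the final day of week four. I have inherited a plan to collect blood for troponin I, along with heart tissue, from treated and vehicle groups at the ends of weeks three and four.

Could these bleeds come too late? That worry arises after a single dose, when troponin can rise and clear before delayed illness, making 24 and 48 hours the better choices. But our mice are dosed daily until collection, so the insult continues and any cumulative injury should be building. Late sampling fits, and I'll keep the plan. I'll bleed both groups identically, compare them at each week, and limit any negative conclusion to those times. Marker timing varies between labs, so I'll check how our two collections compare.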